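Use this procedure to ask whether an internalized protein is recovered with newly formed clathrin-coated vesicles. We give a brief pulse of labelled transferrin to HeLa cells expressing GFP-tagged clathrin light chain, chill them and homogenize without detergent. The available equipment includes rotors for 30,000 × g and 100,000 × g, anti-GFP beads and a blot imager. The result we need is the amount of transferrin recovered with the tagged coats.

1. Consider the organism before choosing a fraction. In infected leaves, capture works best from the 30,000 × g pellet, probably because plant vesicles keep their clathrin until they reach larger endosomes. HeLa cells are animal cells, whose endocytic vesicles uncoat rapidly after budding. The newly formed vesicles wanted here are small, so follow the conventional high-speed route.
2. Keep the homogenate cold in a coat-stabilizing buffer, such as MES at pH 6.5, to limit coat loss.
3. Remove debris, then clear briefly at 30,000 × g to reduce large membranes. Save an aliquot of the pellet for routine recovery checks, since prolonged clearing also sediments some small vesicles.
4. Centrifuge the supernatant at 100,000 × g to collect the coated vesicles.
5. Resuspend gently without detergent and bind to anti-GFP beads, because the pellet also contains unrelated particles. Process untagged cells alongside to measure background.
6. Blot the eluate and report transferrin both in total and relative to captured clathrin, so that differences in bead recovery are not mistaken for differences in loading.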